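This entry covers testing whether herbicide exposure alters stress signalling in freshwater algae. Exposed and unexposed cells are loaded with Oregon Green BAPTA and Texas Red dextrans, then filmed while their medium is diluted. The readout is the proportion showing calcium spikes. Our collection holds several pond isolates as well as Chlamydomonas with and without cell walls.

Spikes arise when abrupt dilution triggers calcium entry, slightly brightening the green dye.

1. Use walled cells. Wall-deficient Chlamydomonas can respond strongly to salt yet ignore dilution, leaving nothing for a herbicide to inhibit.
2. Switch quickly to water containing 50 µM CaCl₂, because halving the buffer strength is insufficient.
3. Count green/red rises exceeding 3% over baseline for two consecutive frames, because peaks average only about 6%.
4. First check each isolate without herbicide, both shocked and unshocked, because evidence on the wall is thin and species may differ.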